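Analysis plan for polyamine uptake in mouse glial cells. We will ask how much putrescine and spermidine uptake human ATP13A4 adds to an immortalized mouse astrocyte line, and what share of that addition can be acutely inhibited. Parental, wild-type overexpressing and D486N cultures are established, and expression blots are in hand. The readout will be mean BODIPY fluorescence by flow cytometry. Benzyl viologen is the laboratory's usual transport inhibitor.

The primary blocker will be methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake. We will not depend on benzyl viologen, because its inhibition of native uptake in one line does not guarantee any effect on overexpressed ATP13A4 in another. An ineffective blocker would make an active transporter appear idle.

All three lines will receive vehicle or 10 µM MGBG for 30 minutes, followed by 1 µM labeled polyamine for two hours. The medium will contain heat-inactivated serum and no aminoguanidine. After washing, we will record fluorescence and viability.

For each probe, we will calculate the background-corrected gap between wild-type and catalytically dead D486N cells. The gap in vehicle estimates the added uptake, and the inhibited share is 1 − (gap with drug)/(gap with vehicle). Residual signal will not automatically be assigned to other transporters, because inhibition may be partial.

MGBG is not selective, and the overexpression evidence is limited to one human cell background. We will therefore pilot both compounds in these astrocytes first.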